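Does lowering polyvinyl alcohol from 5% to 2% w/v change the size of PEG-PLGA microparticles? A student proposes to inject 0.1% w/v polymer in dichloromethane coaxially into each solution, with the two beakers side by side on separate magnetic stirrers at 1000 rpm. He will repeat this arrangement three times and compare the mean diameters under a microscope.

Each diameter depends on both the solution and the stirring, so:

measured gap = concentration effect + stirrer offset + random error.

Repeating the arrangement reduces random error but preserves the offset. At identical rpm, that offset can be about a third of the diameter, although this is established for just one pairing of models. It could easily pass for a concentration effect.

Estimating the offset takes three reference batches per stirrer, whereas sharing a stirrer makes it zero. He should therefore run both concentrations on one unit, keeping the bar, vessel and needle unchanged.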